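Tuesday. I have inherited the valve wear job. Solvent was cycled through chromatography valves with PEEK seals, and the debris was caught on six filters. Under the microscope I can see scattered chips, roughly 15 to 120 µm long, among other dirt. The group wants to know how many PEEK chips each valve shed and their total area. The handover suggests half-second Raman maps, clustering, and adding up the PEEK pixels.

A particle's Raman spectrum gets poorer towards its edge. At half a second, I should therefore expect rims to fall outside the PEEK cluster and some chips to go missing entirely. I might be left with half the chips and a third of their area. Patchy assignment could also turn one chip into two, so I cannot simply multiply the answer back up.

What I need is a picture for the geometry, with spectra only telling me what each chip is. I'll clamp each filter flat and take darkfield images in which the smallest chip covers more than 50 pixels. After a light blur, I'll threshold against the local mean, separately for large and small objects. I'll tune this on several fields I outline myself, tallying misses and false hits separately.

Then each object gets about 20 s at a point well inside it. Library matches to PEEK give my count, and their outlines give my area.

Labs disagree about mapping losses, so I'll also map one field and divide its PEEK area by my confirmed optical area.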